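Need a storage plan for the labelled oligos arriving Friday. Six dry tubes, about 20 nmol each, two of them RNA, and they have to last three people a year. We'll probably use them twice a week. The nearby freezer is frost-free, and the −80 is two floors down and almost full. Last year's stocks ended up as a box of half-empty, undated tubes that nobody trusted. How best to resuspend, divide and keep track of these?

Keep concentrated stocks in one box at −80 °C and bring up a month's supply at a time. Frost-free freezers warm periodically, so they only suit short-term working stocks.

1. Leave the tubes dry, dark and frozen until you have an unhurried hour. Over the weekend is fine.
2. Spin them down and dissolve to 100 µM, using 10 µL per nmol of stated yield, or about 200 µL. Use nuclease-free 10 mM Tris with 0.1 mM EDTA, at pH 8 for most DNA and pH 7 to 7.5 for RNA or cyanine dyes. Handle the RNA first, with gloves and filter tips.
3. Allow 15 minutes in the dark, mix, and check A260 on a dilution, correcting for the dye.
4. Divide each into twelve 15 µL aliquots in low-binding screw-cap tubes, keeping the remainder as an untouched reference. All 78 tubes fit one 81-place box.
5. Each month, dilute one aliquot of each to give 150 µL at 10 µM. Split the DNA into one tube per person and keep it dark at 4 °C. Split the RNA into about ten single-use portions and keep them in a prechilled cooler block at the back of the nearby freezer, which damps the temperature swings.
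6. Give every tube a cryolabel with name, concentration, aliquot number and date. Record lots, buffer and measured concentrations in a shared sheet, and keep a sign-out card in the box.
7. Discard leftovers at each monthly changeover, along with anything undated. Have one person reorder when three aliquots remain.

This allows about 170 pmol of each oligo per session, so check that covers your assays. If you can find space in a manual-defrost −20 °C freezer, the DNA stocks will be fine there, leaving only 26 RNA tubes downstairs.

Print the labels before Friday, and record a baseline assay with the fresh material. Any doubtful tube can then be checked against that result and the reference.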